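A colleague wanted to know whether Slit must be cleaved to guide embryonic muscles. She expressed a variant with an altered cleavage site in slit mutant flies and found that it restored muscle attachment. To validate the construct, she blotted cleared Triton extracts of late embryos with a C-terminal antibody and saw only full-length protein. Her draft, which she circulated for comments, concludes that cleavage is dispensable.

The conclusion requires an uncleavable variant, and this blot does not establish one. Even wild-type Slit can give this picture. Its C-terminal fragment is readily seen near 80 kDa in some labs, yet elsewhere rarely appears until collagenase reveals it near 40 kDa. The disagreement is unexplained, so she must check recovery herself, using a wild-type rescue in parallel.

She should first examine both sizes and probe the N terminus. A roughly 150 kDa fragment in the variant would indicate continued cleavage.

Next, she should blot hot SDS extracts of the insoluble pellets and medium from gently dissociated embryos. To test possible matrix retention, she should incubate washed cells from about 75 embryos in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. After seven minutes at 4,000 × g, both fractions should be blotted. Controls should include cells without enzyme and soluble full-length Slit with enzyme.

Her claim gains support if conditions that reveal wild-type fragments show none from the variant.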